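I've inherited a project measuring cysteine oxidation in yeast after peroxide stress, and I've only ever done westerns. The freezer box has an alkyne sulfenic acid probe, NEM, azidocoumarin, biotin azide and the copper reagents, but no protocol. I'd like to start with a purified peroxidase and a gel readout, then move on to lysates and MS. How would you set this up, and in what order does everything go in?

The order is probe, peroxide, NEM, cleanup, then click. The probe must catch sulfenic acids as they form, and early NEM would block the cysteine you want to oxidize.

Reduce the peroxidase with 5 mM DTT for 30 minutes and desalt into phosphate buffer, pH 7.4. To 10 to 20 µM protein, add 1 mM probe (assuming it is dimedone-based), then 1 to 5 equivalents of peroxide. After 30 to 60 minutes, add 10 mM NEM for 30 minutes and desalt. Use a resolving-cysteine mutant if possible, since disulfide formation outruns the probe.

Add 50 µM azidocoumarin, premixed copper sulfate and THPTA (0.25 and 1.25 mM), and finally 2.5 mM fresh ascorbate, avoiding Tris and EDTA. Keep the dye dilute and after the NEM, since at millimolar levels it can react directly with a peroxidase's free catalytic thiol, without probe or copper. After an hour in the dark, run the gel and image before Coomassie staining. Include no-probe, no-peroxide and NEM-first controls. If coumarin is faint, use biotin azide and blot with streptavidin-HRP.

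For yeast, start with 1 to 5 mM probe during a 15-minute stress with 0.5 mM peroxide. Wash, bead-beat with NEM and catalase, precipitate, and redissolve in SDS buffer. Click with 100 µM biotin azide, precipitate again, capture on streptavidin and digest on-bead. Carry the no-probe control through, because yeast has naturally biotinylated proteins. This identifies proteins, while mapping sites is easier with cleavable biotin azide.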